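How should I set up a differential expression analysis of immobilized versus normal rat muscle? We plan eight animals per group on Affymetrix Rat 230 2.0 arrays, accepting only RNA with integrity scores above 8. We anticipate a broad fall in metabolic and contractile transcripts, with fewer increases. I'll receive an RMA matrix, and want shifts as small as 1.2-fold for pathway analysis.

People will warn you about degraded RNA from wasting tissue, but your integrity threshold covers that. The harder problem is seeking small effects amid a large, unequal movement. Standardizing samples against their own overall contents lets the things that change alter the yardstick for those that don't.

That is probably why designs like yours are vulnerable. Falling muscle transcripts may leave stable genes looking raised at some intensities and lowered at others, and your pathway software will readily invent a story for them.

Even after RMA, this skew can be responsible for the majority of modest significant changes, so begin with M-versus-A plots of the matrix. Compare the group means, then compare each array's values x with r, the probe-set mean trimmed 25% at either end, using M = x − r and A = (x + r)/2. The cloud should lie along zero.

If it curves, strip out controls and find a single rank-invariant set across all sixteen arrays. Remove the rows with the greatest rank variance in four equal batches, leaving 5,000. Re-rank between batches, because regulated genes displace their neighbours. For each array, fit lowess to that set at span 0.25, replace every x with x − f(A), and replot before testing.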